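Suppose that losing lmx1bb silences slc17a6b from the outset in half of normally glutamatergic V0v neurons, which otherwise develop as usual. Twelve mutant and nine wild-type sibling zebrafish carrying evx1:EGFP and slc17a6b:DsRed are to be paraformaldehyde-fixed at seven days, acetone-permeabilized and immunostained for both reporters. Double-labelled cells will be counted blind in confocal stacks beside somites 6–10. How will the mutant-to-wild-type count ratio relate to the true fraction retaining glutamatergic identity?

Let's write each count as the number of V0v neurons in the region, multiplied by the fraction that are glutamatergic, multiplied by our chance of detecting both labels. When we divide mutant by wild type, we recover the retained fraction provided that the first and last terms cancel.

Could mutants simply have fewer EGFP cells to score? We would need to lose half of them to mimic the whole effect, and a 10% loss would only move 0.50 to 0.45. Here the neurons otherwise develop as usual, so they are born, survive and express evx1 normally. Using the same five somites also matches the anatomical region. That term cancels, as total EGFP counts from the same stacks can confirm.

Next we ask whether DsRed reports identity equally well in both groups. It is a long-lived protein, so neurons that switched slc17a6b off late could stay labelled for days and push our ratio towards one. But our affected cells are silent from the outset. With the reporter following the gene's regulation, they never make any DsRed to carry forward.

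Finally, antibodies may penetrate seven-day larvae imperfectly. That matters if the loss differs by genotype, but we are comparing identically processed siblings whose neurons lie at the same depths, and the unaffected cells should be normally bright. If we detected 80% in each group, 100 and 50 cells would become 80 and 40, preserving the ratio.

We should therefore expect a mutant-to-wild-type ratio of about 0.5, using mean counts per fish. It directly estimates the fraction of normally glutamatergic V0v neurons that retain that identity.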